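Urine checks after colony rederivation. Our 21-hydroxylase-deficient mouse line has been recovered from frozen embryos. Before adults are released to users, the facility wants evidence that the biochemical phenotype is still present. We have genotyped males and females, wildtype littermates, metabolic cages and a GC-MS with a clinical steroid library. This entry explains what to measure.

The urine profile arises when progesterone accumulates behind the enzyme block, since adult mouse adrenals lack CYP17A1. Mice then hydroxylate it heavily, so human-based predictions such as pregnanediol overlook the demonstrated marker.

1. Target tetrahydroprogesterone with three additional hydroxyls, tentatively at 6, 11 and 16, because it is elevated in mutants of both sexes.
2. Compare full scans of 24-hour urine within each sex. Keep unnamed peaks, because the clinical library may lack this compound.
3. Search the methyloxime-trimethylsilyl derivatives at m/z 683, 652 and 562. Confirm these calculated ions against the whole spectrum and retention index, because tetrahydrocortisol has the same formula.
4. Pick quantifier and qualifier ions from your spectrum. Without an authentic standard, results remain tentative and semiquantitative.
5. Use low tetrahydrocorticosterone as support in females only. It is undetectable even in wildtype males, so its absence cannot confirm a male's phenotype.
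6. Set cutoffs by sex and check them in other genotyped mice and against plasma progesterone, because the evidence covers only one line at one age.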